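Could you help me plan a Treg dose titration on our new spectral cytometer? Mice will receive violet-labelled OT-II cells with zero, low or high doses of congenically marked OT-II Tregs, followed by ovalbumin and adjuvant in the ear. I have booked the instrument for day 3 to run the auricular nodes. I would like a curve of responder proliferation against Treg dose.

Book more days, because that curve could slope the wrong way. Divided responders leave control nodes, while antigen-specific Tregs appear to hold them back. A suppressed node can therefore contain more responders with dimmer dye, on any cytometer.

Run every dose on days 3, 4 and 5, with at least three to five mice each day. Shift those days if a responder-only pilot shows that they miss early division, splenic arrival or the fall in node counts. Take the auricular node, spleen, ear and a distant node. Use beads for absolute responder counts, gate out the Tregs, and include Annexin V and a viability stain. Add CXCR3 for a Th1 response, since poor homing also lowers ear counts.

Call a dose suppressive when the series shows less dye dilution and fewer responders across sites without extra death. A crowded node alongside a sparse spleen and ear suggests retention.

Retention is inferred from limited infection evidence, and adjuvant may change the timing. To check, repeat with daily FTY720 from just before immunization, confirming that divided responders barely reach the spleen.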